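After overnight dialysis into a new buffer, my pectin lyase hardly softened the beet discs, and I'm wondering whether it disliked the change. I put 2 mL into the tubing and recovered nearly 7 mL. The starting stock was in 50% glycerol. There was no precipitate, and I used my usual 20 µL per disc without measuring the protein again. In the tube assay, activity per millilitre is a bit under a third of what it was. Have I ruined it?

No, your enzyme looks fine and has simply been diluted. The 50% glycerol drew water into the tubing by osmosis, taking 2 mL to nearly 7 mL. That 3.5-fold dilution predicts about 29% of the original activity per millilitre, which is just what you measured, so you have recovered essentially all of it. Your usual 20 µL delivered only as much enzyme as about 6 µL of the old stock.

There are three easy ways to carry on:

- I'd use 70 µL per disc if the assay allows it. Reduce any added buffer by 50 µL to keep the final enzyme concentration the same, and match the volume in the controls.
- If the dose must fit in 20 µL, as when spotting it on the surface, concentrate back to about 2 mL. Use a rinsed 10 kDa centrifugal concentrator at 4 °C, mix between short spins, and keep the flow-through until you have reassayed.
- If you only need to see softening, incubate three to four times longer. This is less suitable for comparisons with earlier runs, because maceration doesn't scale neatly with time.

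Whichever you choose, dose by units from the tube assay, and include a buffer-only disc and some original stock if any remains, all cut from the same beet. A quick Bradford should confirm that activity per milligram is about unchanged. Only if matched units still soften poorly would I look at the new buffer's pH and salt, or at the beet itself.

With the glycerol mostly gone, the enzyme may store less well and will freeze solid at −20 °C. Keep a few days' supply at 4 °C and snap-freeze the rest in single-use aliquots for −80 °C, testing one thawed aliquot first. Alternatively, dialyse it against the new buffer containing 50% glycerol, which will also shrink the volume again. Next time, leave plenty of slack in the tubing and note the recovered volume before dosing.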